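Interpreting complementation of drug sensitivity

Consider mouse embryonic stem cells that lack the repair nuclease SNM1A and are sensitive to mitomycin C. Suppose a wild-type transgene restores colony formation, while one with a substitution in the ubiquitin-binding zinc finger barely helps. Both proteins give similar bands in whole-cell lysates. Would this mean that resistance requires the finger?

Disable the finger a second way, and measure chromatin association, before drawing that conclusion. A substitution can disturb more than its intended interaction, and equal bands in a lysate do not establish equal delivery to DNA.

The precedent is Polη expressed ectopically in human fibroblasts deficient in it. There, a zinc finger point mutant can accumulate poorly on chromatin and give far less UV protection than a nuclear-targeted truncation without the domain. The reason is unsettled, and for a mouse nuclease the pattern is only a possibility to test.

Build a deletion that removes the finger and preserves the nuclease core. Match expression and localization signals, and control separately for any other motif removed. Compare vector, wild type, substitution and deletion for survival, then immunoblot chromatin fractions from treated cells.

If both altered proteins fail and the deletion retains nuclease activity, the finger is probably needed. If only the deletion rescues, it could be bypassing a real requirement. Describe the requirement as construct-dependent and test a different substitution.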